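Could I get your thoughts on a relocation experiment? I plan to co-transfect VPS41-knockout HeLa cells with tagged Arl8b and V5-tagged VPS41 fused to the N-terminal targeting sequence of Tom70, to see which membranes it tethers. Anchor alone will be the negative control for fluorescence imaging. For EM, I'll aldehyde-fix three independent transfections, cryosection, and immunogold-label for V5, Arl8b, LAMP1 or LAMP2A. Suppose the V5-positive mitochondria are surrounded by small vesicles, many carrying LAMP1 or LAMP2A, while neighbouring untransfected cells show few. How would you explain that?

Let's draw a mitochondrion with the Tom70 anchor in its outer membrane and VPS41 facing the cytosol. With no endogenous VPS41 competing, membranes carrying a suitable partner can be caught there. Arl8b is such a partner, since it binds VPS41 and sits on LAMP-bearing membranes.

Now we ask what else could give this picture. Our untransfected neighbours lack both the fusion and the extra Arl8b, so could Arl8b overexpression or the anchor be responsible? Excess Arl8b drives lysosomes towards the cell periphery, and overloaded outer-membrane anchors can cluster mitochondria. To fool us, though, either would have to pack small LAMP-positive vesicles specifically around mitochondria, and neither gives us a good reason to expect that. Anchor alone, co-transfected with the same Arl8b, checks this by fluorescence.

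Could we be looking at sections through the edges of ordinary lysosomes? That would explain an occasional small profile, but we would also see plenty of large ones with dense contents or internal membranes. A crowd of uniformly small vesicles is hard to produce that way. We do need care in naming them, however, because LAMP proteins occur both in lysosomes and in the carriers that deliver them.

So we would conclude that mitochondrial VPS41 tethers small LAMP-bearing vesicles, probably through Arl8b on their membranes. They accumulate because mitochondria lack the matching fusion machinery. Their likeliest identity is biosynthetic carriers travelling from the trans-Golgi network to late endosomes, a route in which VPS41 takes part. Arl8b gold on the vesicles would support the proposed link, and loss of recruitment after Arl8b depletion would establish dependence. To confirm their origin, we would look for newly released LAMP1 in them, with little endocytosed BSA-gold or cathepsin D.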